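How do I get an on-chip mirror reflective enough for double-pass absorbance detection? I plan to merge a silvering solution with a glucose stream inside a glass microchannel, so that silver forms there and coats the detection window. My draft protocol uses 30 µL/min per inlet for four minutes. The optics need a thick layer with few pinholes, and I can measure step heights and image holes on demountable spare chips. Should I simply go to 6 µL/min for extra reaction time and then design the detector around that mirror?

Films made from two streams reacting in a channel do not always thicken as the flow slows. With nitrobenzenediazonium and iodide on graphite, short runs give a monolayer at slow or very fast flow, and about double that mid-channel in between. Slow flow nearly closes the gap by an hour. Silver could behave differently, so establish your deposition conditions before fixing the optics.

Make duplicate mirrors at 6, 30 and 120 µL/min per inlet, all for four minutes. Measure the step from silver to bare glass, and the fraction of the area occupied by holes, always at the position of the detection window. Those measurements settle your choice whether the graphite effect comes from iodine consuming radicals, as seems plausible, or from tighter packing of the film.

If a flow wins by more than the difference between duplicates, use it, and try extending the run first if you need more silver. If none does, choose on pinholes and reagent consumption. Then measure the reflectance of a mirror made by the chosen recipe, and design your detector around that value.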